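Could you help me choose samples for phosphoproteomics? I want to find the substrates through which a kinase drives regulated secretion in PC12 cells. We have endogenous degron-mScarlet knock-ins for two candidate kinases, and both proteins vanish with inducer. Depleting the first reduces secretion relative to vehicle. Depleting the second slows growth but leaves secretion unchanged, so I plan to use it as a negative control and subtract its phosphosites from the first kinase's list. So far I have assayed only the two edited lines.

Hold off on the subtraction, because your negative control may be a secretion kinase too. The mScarlet fusion could already have lowered its activity below what secretion needs, leaving nothing for the inducer to remove. Growth may need less activity and so still respond. You could end up discarding the very substrates you want.

First, measure secretion in the untagged parent and both lines, with and without inducer, in at least three biological replicates. Call the untreated parent P, a tagged line with vehicle V, and that line with inducer I. Calculate the tagging cost, 1 − V/P, and the depletion effect, 1 − I/V. Confirm that inducer leaves the parent unchanged.

Keep any line whose cost is near zero. If V is well below P and I resembles V, rebuild with just a linker, minimal degron and HA, since mass spectrometry needs no fluorescence. Enrich with a separately expressed drug marker, clone, genotype and check depletion by HA blot.

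Size is a likely but unproven cause of such defects, so test the replacement against the parent before collecting lysates.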